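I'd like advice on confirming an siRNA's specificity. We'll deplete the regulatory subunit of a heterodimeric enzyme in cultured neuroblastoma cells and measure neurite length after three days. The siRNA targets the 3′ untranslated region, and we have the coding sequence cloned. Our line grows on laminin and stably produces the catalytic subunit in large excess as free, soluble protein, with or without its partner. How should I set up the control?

You needn't fear that the siRNA will silence a replacement, since your coding sequence lacks its target. Replacing half of a dimer does raise another question, because the new protein may find too little partner to stabilise it. That is the probable reason ADAT3 needs added ADAT2 to rescue its knockdown in mouse cortex, where single-subunit failure can falsely suggest off-target activity.

However, this requires the partner to be in short supply, and your cells already maintain a large unbound pool. Newly made regulatory subunit will have plenty to bind.

Go ahead with a standard add-back of the regulatory subunit alone, at near-native levels. Compare it with siRNA plus empty vector and with a non-targeting control. Recovery of neurite length would support specificity, and a catalytic-subunit plasmid is unnecessary.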